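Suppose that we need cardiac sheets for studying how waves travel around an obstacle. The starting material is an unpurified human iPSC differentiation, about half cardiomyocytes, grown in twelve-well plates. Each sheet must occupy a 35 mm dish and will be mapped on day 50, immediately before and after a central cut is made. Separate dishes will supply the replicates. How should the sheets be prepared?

The usual worry is variation in cardiomyocyte content between dishes, but each sheet serves as its own control. Less obvious is that the plan fixes the test date while leaving open how long the cells wait before transfer. Waiting changes living material, and the change can survive the move. For unknown reasons, yeast left longer in slow continuous culture can need more sugar for upkeep once shifted to near-zero growth.

The twelve-well plate is our holding vessel, and it is tempting to leave cells there until day 40. These particular cultures, however, tend to rebuild only poorly connected clusters when dissociated after approximately day 20, an effect that is also unexplained. Waves would then meet many unintended obstacles, obscuring the response to the intended one.

Set the dissociation age independently of the mapping age. Replate on days 12-18, preferably day 15, once beating is coordinated. Apply TrypLE for about five minutes at 37°C and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. Ten days is the minimum recovery, and these sheets should remain in place for 35. Confirm intact wavefronts at 60 and 100 bpm before cutting.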